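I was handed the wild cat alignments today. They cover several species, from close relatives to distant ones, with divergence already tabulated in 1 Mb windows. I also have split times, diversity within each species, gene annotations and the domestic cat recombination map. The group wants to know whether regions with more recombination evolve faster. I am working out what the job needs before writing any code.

My first impulse is to use every window, but that could give the wrong sign for the interior. If chromosome ends recombine heavily and diverge even a few percent faster, they can mask a negative relationship between them. Cutting them off might reverse my answer.

For divergence d, recombination r, substitution rate k and split time T, I expect Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r). Only the second term accumulates. Gene conversion and positive selection push it up, while purifying selection pushes it down. I need recombination and gene positions to be broadly conserved across these cats.

First, I will plot divergence along each chromosome for progressively older splits, looking for ends that lift. If the fast regions sit elsewhere, I should not trim the ends.

Second, and most important, I will calculate each pair's covariance for both the full length and the middle half, sliding the cutoff around the upturn to see whether the sign holds.

Third, I will plot those covariances against T, giving slopes of 2·Cov(k, r). Correlation would confuse things because the spread of divergence also grows.

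Fourth, I will consider larger ancestral populations. They are an unlikely explanation if the change dwarfs the diversity–recombination covariances in living cats.

Fifth, I will repeat this with exon density, where constraint predicts an increasingly negative covariance, and ask whether exons or GC content account for the recombination trend.

Sixth, I will resample the same genomic blocks for all pairs, since pairs spanning one node are near duplicates.

I will report interior and full-length results separately. A negative interior covariance that deepens with time would mean slower substitution at higher recombination. Purifying selection would be my interpretation, although trimming leaves some gene conversion and cannot exclude mutation rate variation. Published findings are mixed, so I need to test every chromosome myself.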